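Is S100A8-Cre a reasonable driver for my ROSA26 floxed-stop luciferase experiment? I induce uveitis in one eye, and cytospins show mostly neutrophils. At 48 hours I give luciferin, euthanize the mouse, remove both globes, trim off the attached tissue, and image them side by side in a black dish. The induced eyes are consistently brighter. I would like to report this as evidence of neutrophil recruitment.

Yes, keep your line. S100A8-Cre causes trouble when eyes are imaged in the living mouse, where glowing skin may conceal the difference between them and LysM-Cre is the safer choice. Your globes are trimmed and sitting in a dish, so there is no surrounding tissue to mask them. Draw equal regions over both, subtract the empty dish reading, and run the usual paired comparison, keeping the delay after luciferin consistent. Together with your cytospins, the brighter induced eyes support neutrophil recruitment. Report the light as a relative signal, since it is not a cell count.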